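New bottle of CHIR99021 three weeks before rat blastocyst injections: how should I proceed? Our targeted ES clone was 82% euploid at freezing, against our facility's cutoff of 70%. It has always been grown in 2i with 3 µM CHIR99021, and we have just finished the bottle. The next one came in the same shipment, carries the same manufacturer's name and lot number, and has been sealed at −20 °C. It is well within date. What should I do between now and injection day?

Open the bottle and prepare the clone as you normally would.

The time to worry is when CHIR99021 comes from a different source. Products with similar stated purity can differ enough to double aneuploidy in rat ES cells within a few passages, with no obvious change in growth. In that situation you would protect your stock and karyotype parallel cultures in the old and new products before switching. Doing so for a new lot is also a sensible precaution, though that is an extrapolation.

Your two bottles share a manufacturer and a lot, and the second has been stored properly. It holds the material in which your clone already gave a good karyotype, so there is no new source to qualify.

1. Let the sealed bottle reach room temperature before opening it, so that moisture does not condense on the powder.
2. Dissolve it in DMSO at your usual stock concentration, check that it has dissolved completely, and freeze small aliquots.
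3. Make the medium to your existing recipe. With a 10 mM stock, 30 µL per 100 mL gives 3 µM.
4. Thaw the clone in time for recovery and chromosome analysis. Passage about every 48 hours, and avoid more time in culture than the schedule requires.
5. Run your routine G-banded karyotype before injection. Cells can acquire abnormalities even in unchanged medium, so this check always applies.
6. Write the supplier, lot and passage number beside the result.
7. Inject if the culture meets your facility's 70% cutoff. If it falls short, go back to an earlier vial or another clone.

You can keep your animal bookings, and your earlier euploidy figure remains a reasonable basis for planning.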